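Anyone sequencing single cells would expect a real deletion to appear in every read from its chromosome. From my reading, though, misalignment makes occasional reads look intact, and allowing no exceptions sacrifices many true deletions. Tolerating one such read rescues a good share.

B cell sorting has a similar trap. Requiring the marker GL7 misses some mutated cells, probably because it fades with maturation, while ignoring it admits mostly unmutated ones. A second marker separates them. Both original rules are stricter than reality.

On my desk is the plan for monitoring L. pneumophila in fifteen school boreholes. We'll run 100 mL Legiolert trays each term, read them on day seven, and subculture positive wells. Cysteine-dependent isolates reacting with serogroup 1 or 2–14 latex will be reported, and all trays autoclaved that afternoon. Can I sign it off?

This plan allows no exceptions either, so it will shed whichever true cases are least typical. Faint growth without cysteine resembles the intact-looking read, and negative latex the missing GL7. A contaminated school could be reported clear.

Forgiving one failure won't suffice here, because some L. pneumophila fail both tests, growing sparsely without cysteine even on subculture. The cause is unknown. Accepting every tray would admit cross-reacting bacteria, so, like the sorter, I need further evidence.

I'll amend the plan to hold the trays and list typical colonies with that pattern as presumptive L. pneumophila. We'll report them as confirmed if identified by mip qPCR or by duplicate MALDI-MS with a score above 2.00.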